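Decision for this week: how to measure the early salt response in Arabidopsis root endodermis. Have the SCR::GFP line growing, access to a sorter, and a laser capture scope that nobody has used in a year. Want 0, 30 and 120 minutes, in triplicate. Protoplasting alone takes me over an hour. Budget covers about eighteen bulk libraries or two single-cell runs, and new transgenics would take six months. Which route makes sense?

I'd sort the SCR::GFP line and make bulk libraries, salt-treating intact roots and then protoplasting with transcription inhibitors. Two single-cell runs won't readily give you a replicated time course, and reviving the laser capture scope could take months. The main risk is that digestion lasts longer than your first interval and triggers its own stress response, so pilot that first.

Grow seedlings on nylon mesh for five to six days and transfer the mesh to plates with 140 mM NaCl. Cut roots straight into enzyme solution, typically 1.5% cellulase and 0.1% pectolyase, containing actinomycin D at about 30 to 50 µg/mL and cordycepin at 100 µg/mL. These limit new transcription but don't stop decay, so keep digestion time identical and stagger the treatments. Sort through a 100 µm nozzle directly into lysis buffer, aiming for 5,000 to 10,000 cells, which may take around a thousand roots per sample.

Spend fifteen libraries on triplicates of time zero, plus salt and mock transfers at 30 and 120 minutes, since moving seedlings itself induces genes. Keep the other three for failures. Run each replicate on a separate day at the same hour, and flag published protoplasting-responsive genes in the analysis. SCR also marks the quiescent centre and the cortex/endodermis initials, so remove the tips if you want those excluded.

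For the pilot, compare salt and mock at 30 minutes by qPCR for four or five known early salt genes, in both snap-frozen roots and unsorted protoplasts. If the fold changes largely survive digestion, go ahead.

If they don't, laser capture on roots fixed at harvest preserves the timing, although the endodermis is thin and yields will be low. Single-nucleus sequencing of frozen roots is the better fallback if your facility can multiplex nine samples into two runs. It needs no new line, because you identify endodermal nuclei by their markers.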